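A marker is known to be specific only among the things it was tested against. Mouse antibody panels, for example, assume that B cells lack CD4. Apply them to rat spleen, where most marginal zone B cells carry it, and those cells are recorded as T cells. The new material contains something that the original testing never covered.

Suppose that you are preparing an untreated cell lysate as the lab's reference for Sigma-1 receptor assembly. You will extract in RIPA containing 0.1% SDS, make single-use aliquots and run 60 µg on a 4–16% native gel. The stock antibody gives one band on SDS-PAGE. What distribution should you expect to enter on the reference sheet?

Here again a probe is leaving the setting that validated it, so it may report more than its target. The denaturing blot corresponds to the mouse and the native blot to the rat. Stray signal high in the lane would be entered as large complexes, giving later users an inflated baseline.

Expect real receptor to run mostly as protomer in this buffer. A strong top band may also appear, but it can be equally strong in knockout cells and is probably non-specific. Unlike the rat B cells, its source is unknown, so no second stain can be chosen to identify it.

1. Run knockout beside wild type, accepting only regions that disappear.
2. Compare 25 and 60 µg. The top should fade at 25, though that alone is not proof.
3. Treat a parallel culture with the antagonist BD-1047 (2 µM, three hours), and look for a shift from lower to middle.
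4. Record middle (oligomer) and lower (protomer) signals as fractions of their sum, omitting the top.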